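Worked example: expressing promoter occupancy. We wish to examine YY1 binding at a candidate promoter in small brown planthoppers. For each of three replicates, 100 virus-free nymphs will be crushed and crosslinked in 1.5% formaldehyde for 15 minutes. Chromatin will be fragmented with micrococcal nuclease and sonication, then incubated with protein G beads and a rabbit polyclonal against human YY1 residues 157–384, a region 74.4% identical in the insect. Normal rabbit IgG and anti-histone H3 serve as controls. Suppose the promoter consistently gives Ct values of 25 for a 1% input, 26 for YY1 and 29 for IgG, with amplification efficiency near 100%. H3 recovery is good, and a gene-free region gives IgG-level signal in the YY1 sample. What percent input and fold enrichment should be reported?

Your 1% input crosses threshold at cycle 25, so the whole input would cross about 6.64 cycles earlier, at 18.36. The YY1 sample is one cycle behind the 1% input and therefore holds half as much promoter DNA. IgG is four cycles behind and holds one sixteenth as much. This assumes equal elution and template volumes.

Could template be running low enough to distort the ratio? A Ct of 29 typically represents very roughly a hundred to several hundred copies, and 26 eight times that. Sampling noise matters at around ten copies, so both should be comfortably measurable, as your consistent values suggest.

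The other concern is whether an antibody against human YY1 captures the insect protein. At 74.4% identity, about 170 of the 228 residues are shared, giving a polyclonal several likely epitopes. Weak binding would mainly reduce recovery. General stickiness would also raise the gene-free region, which stays at IgG level, while good H3 recovery shows that the chromatin is usable. These controls don't formally prove the captured protein's identity, but nothing here suggests a different target.

Report YY1 recovery as 1% × 2^(25 − 26) = 0.5% of input, against 0.0625% for IgG, giving 2^(29 − 26) = 8-fold enrichment over IgG. Calculate these for each replicate and show the gene-free region alongside. The result supports YY1 association with the promoter, with 0.5% describing DNA recovered rather than the fraction of promoters bound in the animals.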